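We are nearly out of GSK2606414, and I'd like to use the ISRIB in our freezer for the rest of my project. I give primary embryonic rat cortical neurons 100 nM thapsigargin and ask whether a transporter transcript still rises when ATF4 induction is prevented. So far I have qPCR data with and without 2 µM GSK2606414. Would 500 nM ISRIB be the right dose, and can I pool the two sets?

Keep the sets separate, because ISRIB may not prevent ATF4 induction at all. Under your conditions, both drugs restore some neuronal translation, but expect only the PERK inhibitor to suppress ATF4 strongly. A transcript that persists with ISRIB could therefore be wrongly called ATF4-independent.

This behavior is not well established, and laboratories report differing results, so spend your remaining inhibitor on checking it. Run vehicle, thapsigargin, and thapsigargin with each drug. At about 6 and 24 hours, quantify background-subtracted nuclear ATF4 in MAP2-positive neurons separately from other cells, which should lose it with either compound. Verify that your ISRIB blocks ATF4 in HEK293 cells.

To show that it acts in neurons, treat for five hours, pulse for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and image the click-labeled protein against a cycloheximide control. Express each response as (stress − stress with drug)/(stress − vehicle).

If ISRIB partly reverses the translation block but hardly affects ATF4, it is working but cannot serve your purpose. Reorder the PERK inhibitor.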